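A neuroscientist would naturally assume that a nerve terminal with associated fusion proteins is ready to release transmitter. But cut one of the three proteins, and release stops while a fluorescence signal between the other two persists at the terminal, probably because they still pair up.

Now take Leishmania parasites after certain drug treatments. They exclude a death stain and keep their fluorescence, yet most cultures of some lines never regrow during follow-up. Why lines differ is unknown. The mechanisms are unrelated, but in both fields the reassuring signal needs less than the function does.

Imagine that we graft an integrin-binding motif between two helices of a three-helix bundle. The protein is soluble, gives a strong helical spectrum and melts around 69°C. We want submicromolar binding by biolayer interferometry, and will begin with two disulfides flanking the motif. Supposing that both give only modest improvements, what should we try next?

You might abandon crosslinking, since the neighbourhood of the motif has been tried and the rest is folded. Notice that this acquits the scaffold on indirect evidence. When a test covers only the first requirement of several, it passes things that fail the later ones. Our helical spectrum corresponds to the glowing terminal or the unstained parasite, while receptor binding corresponds to release or regrowth. We may be badly overrating the fraction of molecules shaped to bind, and discarding a design that could be rescued.

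The parallels can't tell you the repair. That is a particular finding about bundles: a disulfide entirely within the scaffold can tighten binding over tenfold, surpassing nearby crosslinks, even in a parent this stable. Stiff helices probably transmit the correction to the motif. Distant sites aren't known to win usually, so try several locations with Cβ separations of 3.5–4.5 Å. Include a pair linking the far ends of the two motif-bearing helices, and measure every variant's affinity against the parent's.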